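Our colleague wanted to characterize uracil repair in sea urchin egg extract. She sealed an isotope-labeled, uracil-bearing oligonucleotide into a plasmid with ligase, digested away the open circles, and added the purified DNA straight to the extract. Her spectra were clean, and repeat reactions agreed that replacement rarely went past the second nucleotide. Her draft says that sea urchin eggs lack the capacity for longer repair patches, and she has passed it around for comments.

Data like these can arise because ligation produces relaxed circles, which in Xenopus egg extract yield few long patches even though the enzymes can make them. Repeats would reproduce that bias. Whether sea urchins behave similarly needs testing, since the evidence is sparse and extracts differ.

She should treat half her plasmid with gyrase and ATP (about three hours, 37°C), mock-treat half, and phenol-extract and precipitate both. After confirming supercoiling on an intercalator-free gel, she should compare their repair directly. Until then, her conclusion covers only this relaxed substrate under her conditions.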